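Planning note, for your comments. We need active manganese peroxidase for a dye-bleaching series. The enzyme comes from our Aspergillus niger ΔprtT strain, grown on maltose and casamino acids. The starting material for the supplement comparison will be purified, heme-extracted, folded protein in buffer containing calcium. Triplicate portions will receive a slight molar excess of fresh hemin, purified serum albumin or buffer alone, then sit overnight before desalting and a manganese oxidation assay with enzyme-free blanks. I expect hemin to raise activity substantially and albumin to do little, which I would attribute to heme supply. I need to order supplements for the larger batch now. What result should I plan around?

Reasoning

Manganese peroxidase needs heme, so the conventional prediction is that hemin restores activity to the extracted protein while albumin does little. The question is whether albumin could nevertheless match it.

In a growing Aspergillus culture, that would be plausible. Added protein can divert proteases, protect a secreted enzyme or alter growth, so a benefit from a heme-containing supplement need not reflect heme supply, though results differ between labs on whether heme-free protein gives the same benefit. Here, however, the supplements meet purified protein with no cells present. Effects on growth and secretion are excluded, and purification from a ΔprtT strain should leave little protease. Albumin might reduce adsorption to tubes or stabilise residual holoenzyme, but it cannot provide the missing cofactor, and any trace heme carried by purified albumin should be far below the amount required.

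Hemin could fail if the apoprotein had lost its structure or its structural calcium, but the material is described as folded and is held in calcium buffer. Using fresh hemin in slight excess limits aggregation and nonspecific binding. Free hemin has weak peroxidase activity of its own and may partly survive desalting, but it is a poor catalyst of manganese oxidation, and the enzyme-free blanks should reveal that background. Incomplete extraction would raise the buffer baseline and shrink the apparent gain without reversing the order.

The result to plan around, with fairly high confidence, is a substantial increase with hemin and little change with albumin, although recovery may fall short of the native specific activity. Attributing that difference to heme supply is sound in this design. Order hemin for reconstituting the larger batch in the same way, with only enough albumin for the control, and go ahead as planned.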